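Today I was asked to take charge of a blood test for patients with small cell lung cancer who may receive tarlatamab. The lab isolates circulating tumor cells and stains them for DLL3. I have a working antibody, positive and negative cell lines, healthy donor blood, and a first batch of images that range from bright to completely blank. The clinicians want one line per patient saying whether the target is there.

The routine would be to confirm the controls and call blank samples target-negative, but that assumes the stain and drug recognize the same thing. Tarlatamab binds DLL3's extracellular domain. If our antibody binds the cytoplasmic tail, altered splicing could apparently erase the signal in a tumor that remains treatable. Cell lines say nothing about a patient's isoforms, and larger counts cannot restore a missing epitope. I need the following steps.

1. I will compare the two epitopes before anything else. If possible, I will use an antibody matching the drug's site, validated with our fixation.

2. I will enrich by removing blood cells and set material aside for RNA. Cells with DLL3 alone and no leukocyte markers count, because many positive tumor cells may lack epithelial staining.

3. I will set background with donor blood, then divide DLL3-positive tumor cells by all tumor cells. The 25% cutoff is provisional and needs revalidation with a different antibody. Low scores are still unfavorable on average.

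4. Wherever numerous cells are negative with a tail antibody, I will stain a second pretreatment aliquot for the extracellular domain, ideally leaving membranes intact. I will amplify and sequence the transcript's tail-encoding region alongside a positively staining control. Total RNA counts cannot separate isoforms.

5. I will read those results jointly. Extracellular signal with altered tail splicing favors a false negative. No signal from either domain, with little transcript, favors low expression, although faint expression and unsampled tumor sites remain possible.

While those checks are pending, my line will read: "DLL3 cytoplasmic epitope not detected. Drug binding is undetermined because the extracellular domain is untested. Low expression and a splice variant retaining the binding site are both possible."

The splicing explanation is unproven and this workup is not clinically validated. I will tell the clinicians so, and advise against refusing anyone treatment on the tail stain alone.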